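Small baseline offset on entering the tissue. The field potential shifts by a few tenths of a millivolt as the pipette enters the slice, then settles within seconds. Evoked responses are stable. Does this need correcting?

No, that's normal and doesn't need correcting. A few tenths of a millivolt is what you'd expect as the tip moves from the bath into tissue, where it meets a slightly different ionic environment and disturbs a few cells. Settling within seconds, with stable evoked responses, is just what you want to see.

Let the pipette sit for a couple of minutes at its final depth, then start your usual baseline. You can zero the amplifier at that point for convenience. Measure each response amplitude against the 5 to 10 ms just before the stimulus, and any remaining offset drops out. Slopes are unaffected by a constant offset anyway.

If you're recording slow DC shifts, zero once before the baseline and leave the control alone, so that an adjustment can't be mistaken for an event. Noting the bath reading before entry and after withdrawal gives you a handy estimate of electrode drift.

It would only need attention if the baseline began drifting by millivolts or jumping with the pipette stationary. In that case, rechloride the wire and check that the bath reference is fully submerged.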